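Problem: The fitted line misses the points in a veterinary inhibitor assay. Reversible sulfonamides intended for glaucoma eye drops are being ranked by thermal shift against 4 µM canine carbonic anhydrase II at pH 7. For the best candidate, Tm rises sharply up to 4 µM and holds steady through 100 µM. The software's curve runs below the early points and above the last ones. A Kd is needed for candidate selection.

Likely cause: Leveling off at 1:1 can accompany picomolar binding, possibly because release lags behind heating. The software expects excess ligand to add stability and interprets its absence as weaker binding.

Fix: Verify active protein and sample 0.5–2 equivalents finely. Pin the curve to the unliganded melting point, T₀, and the earliest saturated reading, leaving later readings out of the fit. The model is Lt = (Ku − 1)(Kd + Pt/(2Ku)), evaluated at Tm, where Lt and Pt are molar totals of ligand and protein. In kelvin:

−RT ln Ku = ΔHu(1 − T/T₀) + ΔCp[T − T₀ − T ln(T/T₀)]

Kd(T) = Kd(Tr) exp[(ΔHb/R)(1/T − 1/Tr)]

Hold the unfolding terms (ΔHu, ΔCp) and binding enthalpy (ΔHb) constant. Tr is your reporting temperature.

Confirmation: The fix is empirical and needs validating for the dog enzyme. Titrate again at pH 5, where affinity drops, with matching unfolding terms. From the pKa values of inhibitor (pKs) and zinc-bound water (pKz), compute Kd,int = Kd,obs/[(1 + 10^(pKs − pH))(1 + 10^(pH − pKz))]. Look for agreement within about twofold.

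Exceptions: Do not use this for covalent inhibitors or plateaus starting well beyond one equivalent, which may reflect poor solubility.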